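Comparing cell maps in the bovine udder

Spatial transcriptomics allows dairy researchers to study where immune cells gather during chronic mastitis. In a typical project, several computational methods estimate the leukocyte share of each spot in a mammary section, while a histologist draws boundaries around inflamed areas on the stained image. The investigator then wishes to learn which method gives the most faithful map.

Tissue outside the boundaries is unverified, because even dense infiltrates can go undrawn. Calling it negative penalizes methods for finding them. Before ranking, collect the unmarked spots that any method rates unusually high. Mix in an equal number of random spots, along with some marked ones, and have another histologist grade shuffled, spot-sized crops from 1 to 3, unaware of group or prediction. Suspect omissions when candidates resemble marked spots and exceed random ones in a one-sided rank-sum test. Candidates that look like the random spots are more likely true errors.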